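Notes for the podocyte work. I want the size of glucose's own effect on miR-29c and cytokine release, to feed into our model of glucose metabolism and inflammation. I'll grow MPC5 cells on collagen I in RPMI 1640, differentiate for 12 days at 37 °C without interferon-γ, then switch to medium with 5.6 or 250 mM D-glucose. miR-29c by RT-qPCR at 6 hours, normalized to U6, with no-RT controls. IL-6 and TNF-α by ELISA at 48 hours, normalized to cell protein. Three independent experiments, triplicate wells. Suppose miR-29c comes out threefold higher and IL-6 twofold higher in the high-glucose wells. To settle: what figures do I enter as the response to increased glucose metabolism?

Enter neither figure as a response to glucose metabolism. The threefold and twofold rises are responses to glucose plus severe hypertonicity, and this design cannot separate the two.

Could the osmotic part be small enough to ignore? Going from 5.6 to 250 mM adds roughly 245 mOsm/kg to medium of about 280, nearly doubling it. That shrinks cells and activates p38 and NFAT5, which can change RNA levels within hours and raise cytokine release. It could account for both effects entirely, and cell injury by 48 hours is likely. Glucose uptake and phosphorylation will also saturate far below 250 mM. Normalizing to U6 or protein corrects none of this.

Repeat with 5.6 mM glucose, 25–30 mM glucose, and 5.6 mM glucose plus mannitol or L-glucose to match the high-glucose osmolality. Measure osmolality and viability. Use the ratio of high glucose to its osmotic control as the glucose-specific effect, and check that glucose consumption or lactate output rises before attributing it to metabolism. Leave the model parameters unfilled until then.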